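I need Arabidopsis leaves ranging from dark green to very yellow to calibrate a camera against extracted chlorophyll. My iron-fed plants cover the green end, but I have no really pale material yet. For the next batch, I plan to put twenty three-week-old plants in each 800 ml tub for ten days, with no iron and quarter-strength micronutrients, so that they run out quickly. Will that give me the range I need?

Pale leaves arise from iron shortage and, apparently, from the other metals that hungry roots absorb. Starvation induces IRT1, which admits manganese and zinc as well as iron, and NRAMP1, which admits manganese. Packing the tubs and diluting the micronutrients would both reduce that accumulation, probably costing you the yellow end of your calibration.

Put two plants in each 800 ml tub, and add tubs to get enough leaves. Use Hoagland solution with normal manganese, zinc and sulphate, removing iron alone. Since supply per plant equals concentration times volume divided by plant number, this provides forty times as much of each metal as your proposal. Give the iron-fed tubs the same stocking and solution changes.

Photograph leaves that formed during treatment, punch discs, and extract them in pure acetone in darkness. Chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8, where A is absorbance at the stated wavelength in nanometres. Multiply by extract volume and divide by disc area.

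The evidence covers just one accession, so try a few densities before committing the whole batch.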